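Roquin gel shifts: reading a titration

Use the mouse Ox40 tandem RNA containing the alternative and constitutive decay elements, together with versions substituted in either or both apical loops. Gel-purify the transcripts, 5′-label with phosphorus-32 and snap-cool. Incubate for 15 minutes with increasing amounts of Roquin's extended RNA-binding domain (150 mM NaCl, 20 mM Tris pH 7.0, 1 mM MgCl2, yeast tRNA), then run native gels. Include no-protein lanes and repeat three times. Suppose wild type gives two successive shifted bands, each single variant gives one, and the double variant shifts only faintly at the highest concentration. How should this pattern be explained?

It helps to follow one RNA molecule through your experiment. On snap-cooling, its two short hairpins should form almost immediately, and at radiolabel concentrations it is unlikely to meet a second copy. It then spends 15 minutes among excess tRNA and increasing amounts of Roquin, normally enough for exposed loops to be bound. With two usable loops, it carries one protein at intermediate concentrations and two at higher ones.

Could the second protein instead be sticking to a stem or to the first protein? The extended domain does have a surface that binds double-stranded RNA. But to produce the second wild-type band, that binding would have to be efficient at the same concentrations in your single variants, which keep their stems and still recruit one protein. They give only one shift, and the double variant barely binds, so this contribution is small.

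A substitution might also make the RNA refold and lose its neighbouring hairpin. Yet each single variant still binds, and that binding disappears when the remaining loop is changed, which argues that the untouched element is intact.

Finally, the RNA enters the gel, leaves the free protein behind and may lose its partner during the run. That can understate weak binding, including to the double variant, but extensive loss from the main complexes would tend to give smears instead of your discrete successive bands.

I would therefore explain the pattern as two loop-dependent Roquin sites, the alternative and constitutive decay elements, which can be occupied together. The first shift is RNA with one protein on either element, and the second has both filled. Each single variant retains one site, while the faint double-variant shift is weak residual or nonspecific binding. Neither element needs the other to bind, although judging cooperativity would require fitting the band fractions across the titration.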